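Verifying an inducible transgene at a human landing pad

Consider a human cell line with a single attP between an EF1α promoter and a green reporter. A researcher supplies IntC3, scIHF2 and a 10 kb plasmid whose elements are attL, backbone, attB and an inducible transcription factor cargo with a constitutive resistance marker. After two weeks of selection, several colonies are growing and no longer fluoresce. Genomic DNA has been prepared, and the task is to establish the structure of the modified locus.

The working map should show the plasmid opened at attL. One might expect attP to pair with attB, or the two donor sites to remove the backbone beforehand. IntC3 instead tends to insert the intact circle through attL, giving EF1α, attP, backbone, unreacted attB, cargo, attL, reporter. Primers chosen solely for attB entry can miss this structure, while resistance and loss of fluorescence cannot distinguish it from other outcomes.

The principal assays therefore link EF1α to the backbone and the distal cargo to the reporter. Two rival maps are tested in parallel. Entry of the full plasmid at attB joins EF1α to cargo and backbone to reporter. Entry of a circle that has shed its backbone places cargo at both boundaries.

Positive colonies are subcloned, both junctions are sequenced, and internal PCR establishes the order. A Southern fragment extending into neighboring genomic DNA checks copy number.

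The bias has no known cause and a small evidence base. It should be reassessed with these assays whenever the integrase variant, locus or cofactor conditions change.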